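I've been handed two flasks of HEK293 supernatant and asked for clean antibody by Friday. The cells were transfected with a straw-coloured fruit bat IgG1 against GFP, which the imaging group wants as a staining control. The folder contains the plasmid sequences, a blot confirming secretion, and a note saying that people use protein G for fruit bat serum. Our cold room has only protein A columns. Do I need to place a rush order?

That note is about serum, and my flasks contain just one subclass. A mixture can favour protein G while one member binds protein A perfectly well. I know that recombinant black flying fox IgG1 can be purified on either, despite flying fox serum preferring G, though subclass mixture remains an untested explanation.

Mine is a different bat, so I need its own evidence. I'll align the Fc with human IgG1 and inspect the residues that touch each protein where CH2 meets CH3. If the protein A contacts are mostly intact, a few substitutions won't put me off.

That is still only a prediction, so I'll load a small portion, well below capacity. I'll wash in 25 mM Tris, 25 mM NaCl, pH 7.4, elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, then neutralise straight away and exchange into PBS.

I must save the flow-through and compare its heavy chain with the load and eluate, because surplus free light chain could resemble failed capture. I'll order protein G if plenty of intact antibody escapes.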